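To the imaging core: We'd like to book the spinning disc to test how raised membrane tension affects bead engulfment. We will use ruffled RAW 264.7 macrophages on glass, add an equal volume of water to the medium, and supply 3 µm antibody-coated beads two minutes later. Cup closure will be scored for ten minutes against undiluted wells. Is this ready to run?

The imaging is straightforward, but the design assumes that a fuller cell is a tighter one. Where a surface is gathered into wrinkles, expansion may simply smooth them out, with little added load.

Your macrophages' ruffles could allow just that. Halving the osmolarity should at most roughly double their volume, which for a round cell takes about 60% more apparent area. If the ruffles supply it, your "high tension" wells won't be at high tension. You could blame stalled cups on the wrong cause, or take normal engulfment to mean that tension is irrelevant.

Neutrophil-like cells can swell this much with no measurable increase in tether force, probably by drawing on their folds, so neither swelling nor a response to it establishes that tension went up. Findings vary between labs, and for your macrophages this is only a suspicion.

Please book the optical tweezers first. Measure tether force in the same cells before dilution and during your scoring period, on the same glass, with an isotonic addition as a sham. Record volume separately. Decide on the smallest increase that would matter, and collect enough pairs for the confidence interval to exclude it if nothing changes. If force stays level, step through stronger dilutions, checking that the cells remain intact, and bring us the mildest one that gives a clear rise.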